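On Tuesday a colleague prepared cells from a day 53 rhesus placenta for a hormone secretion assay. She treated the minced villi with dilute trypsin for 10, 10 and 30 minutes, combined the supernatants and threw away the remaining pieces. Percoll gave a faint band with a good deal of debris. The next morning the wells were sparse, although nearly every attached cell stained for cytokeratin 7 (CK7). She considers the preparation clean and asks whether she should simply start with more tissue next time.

The change most likely to help is to keep digesting, because the best cells probably went out with the tissue. With mild trypsin, rounds 4–8 can supply far more trophoblasts than the first three, and they attach better. Long digestion need not leave much stroma after Percoll and plating.

She should work at 37 °C, giving 10 minutes in 0.1% trypsin and 10 minutes in 0.2% without agitation, then 30 minutes in 0.2% with agitation. Those three supernatants stay out of the assay. She should repeat the 30-minute digest five times, adding serum to 10% to each harvest. These five are pelleted, pooled, filtered and spun for 20 minutes on 30%/65% Percoll, and the washed interface cells go onto collagen.

Her stain also cannot establish purity, since half or so of early cells may carry vimentin alongside CK7. At 24 hours she should co-stain both pools and require at least 90% of cells to show CK7 without vimentin. The cutoff rests on one laboratory's experience, so she should test each round separately with her trypsin lot.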